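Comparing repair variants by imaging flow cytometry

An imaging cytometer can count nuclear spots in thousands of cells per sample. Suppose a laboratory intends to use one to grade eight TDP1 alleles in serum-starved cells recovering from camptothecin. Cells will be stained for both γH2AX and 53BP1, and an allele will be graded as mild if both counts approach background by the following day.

These two markers occupy the same foci, so their agreement offers little reassurance about rejoining. In resting cells, TDP1 H263A largely sheds its foci while H493R retains them, although neutral comets at a doubled camptothecin dose rank H263A as more defective.

Split each culture between the cytometer and a neutral comet assay, sampling before treatment, at drug removal and 24 hours later. Include wild type, empty vector and every apparently mild allele. Grade by comet wherever tail moments remain above the line's untreated level after its spots have gone.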